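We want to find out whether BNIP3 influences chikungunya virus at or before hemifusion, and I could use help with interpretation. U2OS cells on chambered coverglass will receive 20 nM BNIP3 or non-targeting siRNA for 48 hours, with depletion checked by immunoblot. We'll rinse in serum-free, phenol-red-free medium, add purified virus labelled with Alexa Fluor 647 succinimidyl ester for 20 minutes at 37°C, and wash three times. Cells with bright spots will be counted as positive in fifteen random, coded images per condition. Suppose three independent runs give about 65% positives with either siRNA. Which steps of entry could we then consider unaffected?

I'll trace what makes a spot bright. The succinimidyl ester attaches dye covalently to amines, mainly on the viral envelope proteins, so a particle is fluorescent before it meets a cell. Washing removes free virus, but attached particles remain bright. Those taken into endosomes are bright too, since Alexa Fluor 647 is largely insensitive to their acidity. At hemifusion, lipids mix, but this protein-bound dye gives no specific change in signal. After full fusion, the capsid and genome leave while the labelled proteins stay in the endosomal membrane, with little time for degradation in twenty minutes.

A particle stuck on the surface, one trapped in an endosome and one that has fused can therefore all make a cell positive. Even a complete block of hemifusion could leave the count at 65%. Ordinary washes don't reliably strip bound virus, so a block of internalization could be hidden too.

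I also wonder how much is lost by scoring cells as simply positive or negative. At 65%, the assay isn't obviously saturated, so a large attachment change should show. However, a cell with two spots counts the same as one with twenty, so I'd count spots per cell before excluding a modest effect.

I would conclude only that gross association of virus with cells, essentially attachment, appears unaffected. Internalization, endosomal trafficking, hemifusion and pore formation all remain open. To test hemifusion, I'd use virus labelled with a self-quenching concentration of a lipid dye such as DiD, which brightens on dilution into the target membrane, with ammonium chloride or bafilomycin controls to show that the bright spots depend on acidification. Binding in the cold and a surface-stripping or inside/outside staining assay would then separate attachment from uptake.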